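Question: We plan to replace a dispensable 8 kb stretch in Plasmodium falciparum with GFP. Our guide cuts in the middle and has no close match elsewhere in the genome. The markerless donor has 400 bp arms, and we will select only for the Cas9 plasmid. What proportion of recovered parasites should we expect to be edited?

Best answer: Off-target cutting is the common worry, but your guide's uniqueness makes it unlikely.

Ask instead where your estimate for arms 4 kb from a cut would come from. Numbers learned in one species make the next look too similar. For example, expectations from human serum exaggerate how much cholesterol one transporter exports into mouse serum, possibly because the sera differ in composition. Your likely source is mammalian editing, where end joining lets cut cells survive without the donor. Plasmodium lacks the canonical pathway, so I suspect that a forecast of nearly zero is too low, and could make you discard a usable guide.

In P. knowlesi, probably for that reason, editing among survivors declines only gently with distance. Limited evidence puts it near 14% for 400 bp arms at 5 kb, and 55% for 800 bp arms. Don't adopt those figures either, because P. falciparum transfects far less efficiently. Pilot both lengths with your one guide, measure the edited fraction after recovery, and verify integration. If the tolerance carries over, the longer arms should give a workable fraction without a second guide.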